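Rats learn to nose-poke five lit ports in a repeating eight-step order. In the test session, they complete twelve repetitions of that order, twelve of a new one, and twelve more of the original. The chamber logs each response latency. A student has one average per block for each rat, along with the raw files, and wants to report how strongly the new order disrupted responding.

1. Why might the usual middle-minus-neighbours contrast mislead?

It probably understates disruption. Adaptation speeds the middle block, while readjustment slows the last.

2. What should be calculated instead?

Plot median correct latency per repetition. Initial cost is the median over the first two new repetitions minus that over the last two training repetitions. Score adaptation (early minus late, corrected for training drift) and recovery separately. Exclude the first three return repetitions from baselines.

3. Are these windows established for rats?

No. They come from limited human gaze evidence, so check the plotted curves.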